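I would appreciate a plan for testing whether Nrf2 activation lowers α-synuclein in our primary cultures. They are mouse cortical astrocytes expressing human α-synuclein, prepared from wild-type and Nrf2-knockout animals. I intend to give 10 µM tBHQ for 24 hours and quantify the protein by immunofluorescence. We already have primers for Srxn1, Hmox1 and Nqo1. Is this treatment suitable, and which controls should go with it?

The staining in each cell reflects the balance between α-synuclein production and removal. tBHQ stabilises whatever Nrf2 protein the cell is making, allowing it to switch on protective genes that can shift that balance. The outcome therefore depends on whether the cell expresses Nrf2 and tolerates the compound.

Trouble arises in cortical neurons. They repress the Nrf2 gene and have weak antioxidant defences, and even after repression is lifted, tBHQ may fail to lower α-synuclein, perhaps because of the stress it causes. With those cells, you would first compare activators for Jun induction at equal Nrf2 activation. Your cells are astrocytes, which express Nrf2, are much better defended and do lower α-synuclein with 10 µM tBHQ. Go ahead as planned, without trichostatin A or a replacement activator.

1. Plate both genotypes at the same density, using several independent preparations. Assign wells from each preparation to tBHQ and to matched vehicle.
2. Treat with 10 µM tBHQ for 24 hours.
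3. Collect RNA from sister wells at about 8 hours and measure Srxn1, Hmox1 and Nqo1. Induction in wild-type cells confirms that the compound engaged the pathway.
4. Fix and stain all conditions together. Image with identical settings, and measure background-subtracted α-synuclein intensity per cell while blind to treatment. Record cell counts as you normally would.
5. Average within each preparation and compare tBHQ with vehicle, treating preparations as your replicates.
6. Compare the treatment effect between genotypes. A reduction in wild-type cells that disappears in the knockouts supports dependence on Nrf2.

If you see that pattern, report it straightforwardly as an Nrf2-dependent decrease in astrocyte α-synuclein burden after short treatment. A claim about faster degradation would need a turnover measurement, and a claim about neurons or intact brain would need separate experiments.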